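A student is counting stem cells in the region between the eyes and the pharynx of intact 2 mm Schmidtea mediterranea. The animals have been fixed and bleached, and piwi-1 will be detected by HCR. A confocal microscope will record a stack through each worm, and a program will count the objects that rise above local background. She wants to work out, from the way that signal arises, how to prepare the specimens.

A quick count after routine digestion would risk omitting faint interior cells. Detection requires reagents to arrive, enough label to accumulate and remain, and fluorescence to survive mounting.

Proteinase K mainly satisfies the first requirement. DEEP-Clear S1, applied after bleaching for 30 minutes at 37°C, improves both arrival and brightness, leaving digestion nothing to add. Why it does so is unproven. Gentler washing should retain more probe, and washing at room temperature instead of 37°C approximately triples signal, though specificity then needs an irradiated control. Finally, Scale S4 extinguishes the label, so mount in 80% glycerol.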